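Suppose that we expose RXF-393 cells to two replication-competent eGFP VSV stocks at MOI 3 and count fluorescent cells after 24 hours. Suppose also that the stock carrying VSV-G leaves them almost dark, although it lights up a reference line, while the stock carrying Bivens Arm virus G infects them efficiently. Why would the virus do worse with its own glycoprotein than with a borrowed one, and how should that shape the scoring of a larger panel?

RXF-393 does behave this way, and the reason is a block in VSV-G-mediated entry. To see why, write a rough model of the positive fraction:

P(envelope, line) ≈ E(envelope, line) × C(line).

Here E is the chance that the envelope delivers the core, and C is the chance that a delivered core produces detectable eGFP.

A low P with VSV-G could mean that either factor is small. A high P with Bivens Arm virus G requires both to be large. Because the viruses share a core, they share C, so the small factor must be E for VSV-G. Which feature of the cells makes it small remains unsettled.

Now divide one reading by the other. C cancels, leaving E(other) ÷ E(VSV-G). This measures the other envelope fairly across lines only if VSV-G enters them all equally well, and it balloons where VSV-G enters poorly.

Since any envelope might be the one that reveals a large C, test them all on each line. Keep every line with a strong signal, and report 100 × P for each envelope, undivided.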